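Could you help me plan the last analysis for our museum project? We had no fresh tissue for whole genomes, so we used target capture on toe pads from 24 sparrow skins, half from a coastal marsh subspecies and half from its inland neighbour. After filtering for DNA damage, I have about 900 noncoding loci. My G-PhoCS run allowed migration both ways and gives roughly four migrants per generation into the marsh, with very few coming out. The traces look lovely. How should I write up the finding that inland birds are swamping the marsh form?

Hold off on the swamping claim. Above about one effective migrant per generation, G-PhoCS can return a different amount and direction of migration when you change only the seed. Your birds are probably so close to freely interbreeding that their genealogies say little about which way ancestors moved. A chain can settle on one of several explanations and produce lovely traces there. Using capture data does not exempt you from this.

Here is what I would do.

1. Bring your total to at least three independent chains, each with its own seed.
2. For each chain, calculate Nm(inland to marsh) = M(inland to marsh) × θ(marsh) / 4. M is the mutation-scaled migration rate, and θ is the mutation-scaled size of the receiving population. Use the inland θ for the reverse rate.
3. Compare sizes and directions, keeping conflicting chains separate. Your small outward estimate is as suspect as the large inward one, since they could trade places.
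4. If you still want to claim direction, simulate loci matching your capture panel, sample numbers, population sizes and split time. Cover one-way and equal exchange at Nm of 0.01, 0.1, 1, 2 and 10. Analyse each dataset several times with your real settings, checking whether true directions come back and whether equal exchange looks lopsided. The cutoff of 1 rests on limited evidence, so this also shows where it falls for your panel.
5. Publish all the runs. If you summarise with the highest Nm, call it a maximum, because it leans upward. No established correction factor exists.
6. Seek separate support for heavy exchange, such as FST near zero.

Unless the chains and simulations both justify more, write: "Estimated gene flow between the subspecies was high (Nm > 1), enough to limit neutral differentiation, but its precise magnitude and direction were unresolved."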